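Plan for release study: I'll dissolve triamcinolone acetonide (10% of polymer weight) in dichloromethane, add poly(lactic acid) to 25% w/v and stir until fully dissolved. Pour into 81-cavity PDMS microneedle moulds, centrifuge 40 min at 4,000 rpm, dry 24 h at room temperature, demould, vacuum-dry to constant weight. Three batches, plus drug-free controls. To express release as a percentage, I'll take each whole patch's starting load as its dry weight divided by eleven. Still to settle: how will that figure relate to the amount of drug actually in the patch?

Drug and PLA are cast from one solution, and only the dichloromethane evaporates, leaving one part drug to ten parts polymer. Could spinning or moulding upset that ratio? A 4,000 rpm spin cannot sediment dissolved molecules, and solution left on the mould takes both components with it, which weighing each patch accounts for. Any crystals forming during drying might shift drug within a patch, but would leave its total unchanged. Drying to constant weight keeps residual solvent a minor error.

Dry weight divided by eleven should therefore closely match the actual load: 9.1% by weight, or 10 mg in a 110 mg patch. Use it as the denominator for whole-patch release.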